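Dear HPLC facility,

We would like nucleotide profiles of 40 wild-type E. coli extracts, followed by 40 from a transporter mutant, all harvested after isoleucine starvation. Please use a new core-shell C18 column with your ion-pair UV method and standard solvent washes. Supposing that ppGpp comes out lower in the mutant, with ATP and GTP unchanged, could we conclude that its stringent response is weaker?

Dear colleagues,

Your two groups would meet the column at different ages. Residue from early samples can alter the measurement of later ones, and unaffected compounds cannot vouch for a more sensitive one.

Although these columns last about 250 injections, ppGpp can split after 30–50, probably through a build-up of divalent metals. That is just when your mutant would begin. Counting only the sharp component could create the whole difference, so the conclusion would be unsafe.

We propose interleaving the strains, with a ppGpp standard every ten injections. Every 20–25 injections we would flush a pH-compatible column with 50 mM EDTA, pH 8.0, between 5% acetonitrile rinses, and then re-equilibrate. Please send spare extract for spiking too. If the baseline obscures ppGpp at your expected levels, we will need a separate anion-exchange run.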